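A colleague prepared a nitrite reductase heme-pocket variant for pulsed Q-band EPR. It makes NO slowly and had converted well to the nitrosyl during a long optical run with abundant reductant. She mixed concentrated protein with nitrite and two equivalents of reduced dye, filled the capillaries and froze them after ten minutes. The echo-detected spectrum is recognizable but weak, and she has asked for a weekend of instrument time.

Longer averaging is the natural response, but the sample probably contains little nitrosyl. NO dissociates, and replacing it exhausts the dye. She should remake the sample anaerobically, reduce for 30 minutes, then add 30 equivalents of the NO donor DEANO to reverse that dissociation. This can double or triple occupancy.

She should then leave it capped for another hour before freezing. Variants can fill very slowly, apparently because proximal ligand loss must draw an unfavorable reduction along. That timing is provisional, so she should confirm the heme's optical plateau in a dilute rehearsal.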